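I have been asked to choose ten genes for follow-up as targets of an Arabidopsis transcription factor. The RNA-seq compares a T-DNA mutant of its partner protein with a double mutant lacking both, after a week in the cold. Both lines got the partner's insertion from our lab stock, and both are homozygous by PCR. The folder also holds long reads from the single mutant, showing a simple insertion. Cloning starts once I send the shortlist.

My ranking will credit every expression difference to the transcription factor, so I need to know what else separates these lines. The long reads cover only one. A homozygous stock can contain several structures around one insertion, and the double's founder could have passed on a large duplication that neither PCR nor warm growth would reveal. We could spend months cloning genes that merely have extra copies.

I will trace both founders and request long reads from the double, checking that both DNA samples represent the RNA-seq seed generation. Then I will assemble the loci separately and divide windowed depth by the genome-wide median across several hundred kilobases on either side. A stretch near 1.5 or 2, instead of 1, would indicate a heterozygous or homozygous duplication, which split reads can delimit.

Meanwhile I can plot fold changes by chromosome position. A raised block beside the insertion would suggest dosage. Dropping those genes would not rescue the shortlist, since they could affect others elsewhere. If the structures differ, I want candidates confirmed with an independent allele of the partner before anyone clones them.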